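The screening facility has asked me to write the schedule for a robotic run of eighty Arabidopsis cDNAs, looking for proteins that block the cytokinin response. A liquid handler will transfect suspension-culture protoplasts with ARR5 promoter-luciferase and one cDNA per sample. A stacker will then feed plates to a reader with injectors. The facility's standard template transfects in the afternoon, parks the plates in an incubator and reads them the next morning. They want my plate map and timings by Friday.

Each count will come from whatever active luciferase a well contains, including enzyme made before the hormone arrived. Parking plates overnight raises that background and buries most of the induction, so the template has to change. I will stagger transfections so that every plate starts reading at about hour six.

Timing alone will leave too small a response for calling hits, as the native B-type regulators seem to be limiting. ARR2 therefore goes in the master mix. Per 200,000 cells, that means 3 µg reporter and 1 µg ARR2, plus 1–2 µg cDNA or filler, in quadruplicate.

The robot will split samples and add 200 µM luciferin at hour six, inject 1 µM trans-zeatin or mock at hour seven, and read every five minutes until hour seventeen. Every plate needs ARR2-only and ARR2-plus-ARR22 controls. With S as zeatin area minus mock area after injection, I will score 1 − S(ARR2 plus cDNA)/S(ARR2).

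These settings come from one culture, so I will first pilot six-to-eight-hour starts and 0.5–2 µg ARR2, and dilute ARR22 to see whether partial inhibition shows.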